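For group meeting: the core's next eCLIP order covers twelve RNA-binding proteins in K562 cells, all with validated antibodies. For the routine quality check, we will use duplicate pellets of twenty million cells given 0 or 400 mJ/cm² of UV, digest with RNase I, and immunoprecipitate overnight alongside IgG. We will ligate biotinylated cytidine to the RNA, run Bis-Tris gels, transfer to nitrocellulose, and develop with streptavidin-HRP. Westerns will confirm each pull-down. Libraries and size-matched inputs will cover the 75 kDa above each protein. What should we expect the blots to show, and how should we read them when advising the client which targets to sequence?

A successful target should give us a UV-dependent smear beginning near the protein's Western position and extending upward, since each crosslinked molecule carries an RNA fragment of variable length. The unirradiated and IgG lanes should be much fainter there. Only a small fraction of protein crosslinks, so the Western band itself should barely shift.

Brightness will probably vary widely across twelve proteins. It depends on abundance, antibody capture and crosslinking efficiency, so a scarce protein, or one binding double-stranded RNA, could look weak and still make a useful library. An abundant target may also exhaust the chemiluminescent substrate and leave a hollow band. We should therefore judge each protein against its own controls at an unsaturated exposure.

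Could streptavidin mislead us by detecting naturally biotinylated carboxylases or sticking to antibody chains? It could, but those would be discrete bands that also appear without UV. The ligase also labels RNA that was never crosslinked, so how completely does our membrane let that through? Principles cannot tell us. It has been found experimentally that some nitrocellulose products retain free RNA. Zero-UV lanes can then carry around a tenth of the crosslinked signal, and occasionally a fifth or more, without implying bad washing or a bad antibody. This background usually does little harm to enrichment over size-matched input, although the evidence covers few products.

We will run the check as planned, subtract local background, and divide the UV signal by the zero-UV signal across each excision window. We will recommend targets with a confirmed pull-down, signal above IgG and a ratio of roughly five or more, treating that figure as a guide. For lower ratios, we will split the pair across two membrane products before advising against sequencing. Zero-UV signal that falls on the second product points to the membrane, while weakness in both lanes suggests poor crosslinking or recovery.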